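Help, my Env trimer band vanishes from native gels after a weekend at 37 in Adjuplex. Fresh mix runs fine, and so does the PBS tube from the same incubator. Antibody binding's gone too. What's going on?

Most likely the Adjuplex is destroying your trimer. At 37°C, this carbomer-lecithin adjuvant can wipe out both the band and antibody binding within days, even for thermostable Env. Apex and CD4-binding-site signals go together, suggesting general breakdown, though the mechanism is unknown. Your PBS tube rules out heat alone, and the fresh mix argues against simple assay interference. The other candidates are intact trimer slowly becoming trapped, a low pH and, less likely, proteolysis.

Check the pH of fresh and incubated mixtures, since carbomer is acidic. If it is below about 7, add 20 to 50 mM HEPES at pH 7.4 and retest. Then boil the whole, unspun mixture in reducing SDS buffer and run it beside your controls. New fragments mean proteolysis, so repurify and use sterile components. Normal bands mean the protein is still there. Look for material stuck in the native gel's wells too.

Run a capture ELISA with a quaternary antibody such as PGT145, plus 2G12 and a V3 antibody, provided they recognize your strain. Losing only PGT145 means opening or dissociation. Losing everything fits breakdown, aggregation or trapping. In that case, try releasing it with 0.5 M NaCl and a little mild nonionic detergent, treating the PBS control identically. Recovering PGT145 binding would point to masking.

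Next time, run binding and gels at 0, 2, 6, 12, 24, 48 and 72 hours at both 4°C and 37°C, with your usual adjuvant concentration and half of it. Stagger the starts so that everything finishes together without freezing.

For immunizations, mix just before injecting and keep it cold. A tube doesn't reproduce an injection site, so the formulation may still work. If you need longer survival, try a saponin adjuvant, where loss tends to be much slower, or screen a squalene emulsion. A higher melting temperature alone may not help, but cross-linking can preserve trimer for a week. Treat 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature, then quench with 50 mM glycine, pH 7.5. Remove open forms by antibody affinity and repurify by SEC. Titrate the fixative, since it can reduce apex binding, and repeat the time course beside unfixed trimer.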